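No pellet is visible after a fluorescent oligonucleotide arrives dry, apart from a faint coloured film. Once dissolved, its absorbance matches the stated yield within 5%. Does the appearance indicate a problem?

No, that appearance is normal. A typical oligonucleotide order contains very little material, and it often dries as a thin film instead of a pellet. The colour comes from the dye, and an absorbance within 5% of the stated yield confirms that the expected amount is there and has dissolved.

Go ahead and use it at the calculated concentration. Divide the stock into small aliquots and store them at −20 °C, protected from light. With future tubes, spin briefly before opening, since dry material can come loose in transit and lodge in the cap.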